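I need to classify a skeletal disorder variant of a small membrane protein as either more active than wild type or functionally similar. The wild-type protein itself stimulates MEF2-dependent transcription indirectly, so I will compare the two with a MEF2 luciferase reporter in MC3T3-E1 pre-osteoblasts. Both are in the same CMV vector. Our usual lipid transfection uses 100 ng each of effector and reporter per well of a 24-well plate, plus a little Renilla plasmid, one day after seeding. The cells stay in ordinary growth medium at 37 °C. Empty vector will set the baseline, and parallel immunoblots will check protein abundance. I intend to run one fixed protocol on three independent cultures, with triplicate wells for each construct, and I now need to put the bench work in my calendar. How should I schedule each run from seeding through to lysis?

The date that matters most is lysis, because I need to catch the reporter while a more active protein can still produce more light. Wild type already stimulates MEF2, and the CMV promoter will drive both proteins strongly. Waiting the customary 48 hours would help detect activity over empty vector, but it also gives wild type time to saturate the pathway. A variant that acts faster or at lower abundance could then reach the same plateau, and I would wrongly call it similar. Equal immunoblot bands and tight triplicates would do nothing to expose that mistake.

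How early can I reasonably look? The effector must be made, reach the membrane and act through intermediates before luciferase accumulates, so a harvest within the first several hours risks comparing two baselines. By about 24 hours, lipid transfection usually gives ample expression, and luciferase is sensitive enough that I do not need peak output. That timing also limits crowding, which can change signaling in pre-osteoblasts.

Differentiation is a small concern over so short a period in ordinary growth medium. Renilla will account for most variation in delivery, the shared vector removes promoter differences, and the blots will show whether extra activity merely accompanies extra protein. None of these calls for a longer culture or different medium.

I will seed on Monday, transfect on Tuesday morning, and lyse both reporter and immunoblot wells on Wednesday morning, 24 hours after transfection, repeating this with independent cultures in three successive weeks. I am reasonably confident that this is safer than 48 hours, but I do not know this pathway's kinetics. As one precaution, the first run will include a short wild-type dose series extending above and below 100 ng, with total DNA balanced across that series. I will accept a finding of similar activity only if more wild type can still raise the signal.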